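Whatever a fit is forced to assume, its free quantities must pay for. When a dengue diagnostic model moves between hospitals, some methods estimate local prevalence by assuming unchanged blood measurements within cases and non-cases. Other site differences probably get counted as disease, and estimates can run high. The remedy is independent information from confirmed patients.

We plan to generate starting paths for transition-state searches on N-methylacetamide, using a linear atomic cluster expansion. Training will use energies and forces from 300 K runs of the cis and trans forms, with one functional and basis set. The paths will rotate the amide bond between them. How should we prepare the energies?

Choosing an energy zero imposes an assumption that the remaining terms must absorb. The one-body energy corresponds to the assumed blood profiles, and the interactions to prevalence. Because interactions vanish at separation, a mean-based zero demands no binding well. This is probably why unsampled barriers can become drops, which would send our searches towards a fictitious intermediate. Use isolated-atom references, even though centring tests slightly better.

1. Calculate isolated H, C, N and O in their ground spin states with the training settings.
2. Fix the one-body terms to those values, subtracting them only once from the totals.
3. Fit energies and forces without centring or a free intercept.
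4. Verify an amide rotation scan by direct calculation.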